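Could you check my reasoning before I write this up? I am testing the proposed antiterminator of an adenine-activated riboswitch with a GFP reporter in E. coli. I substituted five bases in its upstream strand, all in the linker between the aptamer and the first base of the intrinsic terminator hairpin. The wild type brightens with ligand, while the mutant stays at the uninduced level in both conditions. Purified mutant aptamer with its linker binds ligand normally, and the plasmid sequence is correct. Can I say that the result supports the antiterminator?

Fluorescence in this assay comes from polymerases that get past the terminator, which happens more often when the antiterminator captures the hairpin's 5′ strand. Preventing that capture should leave cells dim regardless of ligand.

Such a test becomes unreliable when the mutations are made by flipping pairs within the terminator. Several flips can cause readthrough even in a fully paired stem, and that design calls for stepwise mutants, each checked without the aptamer. Your five substitutions all lie upstream of the hairpin, however. The terminator has its native sequence, and the dim cultures are consistent with it working normally. You have no need for those extra series.

Go ahead with the ordinary analysis. Subtract the background of cells lacking GFP, normalize for culture density, and report both conditions for wild type and mutant with their replicate variation. Include the binding result, which argues against a damaged aptamer. You can then state that disrupting the predicted pairing abolishes induction, as the antiterminator model predicts.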